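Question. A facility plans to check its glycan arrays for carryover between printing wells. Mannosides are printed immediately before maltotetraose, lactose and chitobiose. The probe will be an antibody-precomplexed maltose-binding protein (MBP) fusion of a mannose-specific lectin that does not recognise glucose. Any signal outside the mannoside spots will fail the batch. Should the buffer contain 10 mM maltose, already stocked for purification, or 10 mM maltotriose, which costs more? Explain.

Model answer. Both options stage a contest between a ligand in solution and ligands packed on a surface. Knowing that the competitor far exceeds its own Kd does not settle such a contest. The surface ligand's affinity also counts, and multiple attachments by clustered protein probably favour the surface further.

Here the tag can bind a perfectly clean maltotetraose spot. The facility would read this as mannoside carryover and discard good slides. Maltose at 10 mM weakens single-site binding about 10,000-fold, yet it can still leave MBP on printed maltodextrins of three or more units.

Maltotriose is therefore the better purchase. In the factor 1 + [competitor]/Kd, its Kd of 0.16 µM gives about six times the competition, and in practice it clears these tag signals. Preincubate the probe for 15 minutes with 10 mM, keep that concentration during binding, and add 1 mM to each wash, the less certain part of the recipe. Before failing any batch, confirm that a matched tag-only probe lights maltotetraose without competitor and leaves it blank with competitor.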